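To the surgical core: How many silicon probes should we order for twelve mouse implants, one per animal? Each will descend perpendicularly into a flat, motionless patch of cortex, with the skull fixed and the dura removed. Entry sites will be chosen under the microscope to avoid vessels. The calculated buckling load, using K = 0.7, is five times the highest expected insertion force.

Losing sites to bleeding is the usual concern, but your vessel avoidance covers that. Your order also depends on trusting the tissue to steady the end of a thin, compressed beam. When such an end can wander, the beam may bear only an eighth of its predicted load. This is probably why apparently adequate shanks buckle on ganglia, whose tough, curved sheaths can deflect a point or roll under it.

That requires a slope to slide down or a target that shifts. You are meeting level, stationary tissue at a right angle, with its tough covering gone, so the pinned calculation is reasonable. Keep the present design, and order twelve probes plus your normal two or three spares for handling accidents.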